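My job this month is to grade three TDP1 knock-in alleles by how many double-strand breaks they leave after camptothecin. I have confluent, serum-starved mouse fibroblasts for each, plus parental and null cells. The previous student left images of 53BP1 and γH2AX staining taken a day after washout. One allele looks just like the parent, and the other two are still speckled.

Most people would count the speckles and pass the clean allele. Yet that allele could be the worst, since these linked signals can disappear together in one genotype without the DNA being rejoined. I will therefore run neutral comets on all five lines, repeating the staining at the same unsaturating dose. My grades will come from mean tail moment above vehicle after 24 hours of recovery, over three independent experiments. If the clean allele keeps its tails, I will confirm the breaks by premature chromosome condensation.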